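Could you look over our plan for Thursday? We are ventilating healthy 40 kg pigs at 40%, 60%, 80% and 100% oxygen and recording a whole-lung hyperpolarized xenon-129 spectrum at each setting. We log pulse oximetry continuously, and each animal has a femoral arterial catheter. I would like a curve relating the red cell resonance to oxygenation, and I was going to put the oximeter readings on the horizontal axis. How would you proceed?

Plot against arterial oxygen pressure, sampled just before each scan, because saturation will sit near 100% throughout. Unlike the human resonance, the pig's red cell peak moves to lower shifts as oxygenation increases, and it seems to continue beyond full saturation. Expect to lose roughly 0.01 ppm per mmHg, or 2 ppm across your settings. The membrane peak should hold still, so confirm that the two draw closer together. That slope is provisional. Fit your own, return to 40% to check reversibility, and apply the curve only to healthy pigs.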